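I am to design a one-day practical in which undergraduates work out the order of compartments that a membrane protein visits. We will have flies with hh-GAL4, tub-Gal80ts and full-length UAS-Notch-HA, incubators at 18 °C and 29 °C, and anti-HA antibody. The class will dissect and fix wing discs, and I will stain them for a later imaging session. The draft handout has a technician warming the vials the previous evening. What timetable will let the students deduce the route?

I should warm the larvae for just two hours that morning, then return them to 18 °C. Overnight warming would show students several occupied compartments with no order among them. Two hours already gives stainable Notch in isolated posterior cells, still in the endoplasmic reticulum (ER), so everyone gets a visible starting point without clones.

I need one rehearsal with unshifted, two-hour and overnight siblings, stained for HA and Calnexin99. I will go ahead once the unshifted discs are blank and the pulsed cells show ER puncta.

If warming runs from 09:00 to 11:00, groups can fix at 11:00, 12:00, 13:00 and 15:00. They should find ER signal first, then some in the Golgi, then coverage of the apical membrane, and finally endosomes too. I will supply Golgin84 staining and larvae with Rab5-CFP and Rab7-YFP to identify those later compartments.

Students could easily call the first sample empty, or call its dots endosomes. My handout will tell them to focus through the entire cell height and compare the dots around each nucleus with Calnexin.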